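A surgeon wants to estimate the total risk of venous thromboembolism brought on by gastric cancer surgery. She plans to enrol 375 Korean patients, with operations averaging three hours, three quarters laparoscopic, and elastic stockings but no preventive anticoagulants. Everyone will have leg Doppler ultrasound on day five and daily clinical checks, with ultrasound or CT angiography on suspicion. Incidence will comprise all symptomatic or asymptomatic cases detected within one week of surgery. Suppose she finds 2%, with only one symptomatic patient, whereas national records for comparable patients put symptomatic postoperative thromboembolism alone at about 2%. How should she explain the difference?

The key detail is that counting stops at one week. Clot risk after cancer surgery stays raised for many weeks, and a large share of symptomatic events occur after discharge. National records usually cover 30 to 90 days, so they include clots that formed or became apparent after her observation ended.

The two figures of 2% also measure different things. Her symptomatic rate is 1 in 375, about 0.3%, whereas the national rate predicts seven or eight cases. Chance alone is an unlikely explanation. However, if roughly a quarter of symptomatic events fell in the first week, she would expect only about two, which fits her result. Treating silent clots found on day five might also prevent a few symptomatic ones.

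She should give short follow-up as the most likely explanation, and cannot conclude that laparoscopy or stockings made her patients safer. Her 2% is a first-week incidence that underestimates total risk. She needs follow-up to about 90 days, ideally with a later scan, and should compare symptomatic events over matching periods.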